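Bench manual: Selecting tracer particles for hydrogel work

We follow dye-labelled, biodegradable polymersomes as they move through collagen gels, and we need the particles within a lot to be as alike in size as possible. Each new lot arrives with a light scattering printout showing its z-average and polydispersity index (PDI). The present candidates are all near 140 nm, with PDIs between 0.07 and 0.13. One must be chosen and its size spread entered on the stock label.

1. Keep every candidate, and leave the spread blank for now. PDI is swayed by aggregates and underweights small particles, so values this close can be in reverse order. A reading under 0.1 does not establish uniformity, and no fixed factor converts √PDI into the true width.

2. Image each lot by transmission electron microscopy (TEM). Reject mixtures, because small spheres can escape even a good scattering fit.

3. Collect small-angle X-ray scattering at about 1% w/w. Extend below q = π/R, with R measured to the membrane's middle, to capture the first radius minimum. The minimum near 2π/T reports the thickness T instead.

4. Fit a vesicle model, giving R and T their own Gaussian distributions. Set the corona chain's Rg to √(contour length × Kuhn length/6). Include instrumental smearing, which otherwise masquerades as breadth.

5. Choose the smallest σR/R and put it on the label, since this is the relative radius spread itself. About 15% is reasonably tight.

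6. If X-rays are unavailable, size several hundred vesicles per lot, preferably by cryo-TEM, because drying distorts them.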